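# High-yield electroporation of *Clostridium acetobutylicum*

In *C. acetobutylicum* ATCC 824, a protocol combining early harvest, two washes, DMSO and longer recovery gives roughly three thousand times more transformants per microgram of methylated replicating plasmid than the classic method (harvest near OD600 1.1, one wash, 1–3 hours of recovery). Results differ between labs, however, so check the gain in yours.

Use the whole protocol. Early harvest may explain most of the gain, but this hasn't been shown, and the other changes could account for much of it.

1. Methylate the plasmid by propagating it in *E. coli* carrying pAN2.
2. Grow serial dilutions of *C. acetobutylicum* overnight in 2×YTG, anaerobically at 37°C. Add 10 mL of one still growing well to 310 mL of medium.
3. Harvest at OD600 0.2–0.25. For more cells, grow more culture rather than waiting. Spin in six tubes at 5,000 × g for 10 minutes at 4°C.
4. Wash each pellet in 40 mL, then 15 mL, of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4). Pool into two tubes before the last spin.
5. Resuspend in about 1.6 mL of buffer in total and add DMSO to 10% (w/v), even for immediate use. Bench experience suggests cells keep for up to eight weeks at −80°C. Thaw on ice for 20 minutes.
6. Hold 590 µL of cells with at least 10 µg of plasmid on ice for two minutes. Pulse at 2.0 kV, 25 µF and infinite resistance, in a cuvette that holds this volume.
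7. Add 1 mL of warm anaerobic 2×YTG, transfer into another 9 mL and recover for at least four hours at 37°C.
8. Pellet at room temperature, resuspend in 0.5 mL and plate dilutions on selective clostridial growth medium.

Transformants/µg equals colonies ÷ (µg of DNA × fraction of the transformation plated).

To check, run this protocol beside your usual one with the same methylated replicating plasmid and compare transformants/µg. If it clearly wins, confirm with a second batch and adopt it. Otherwise, keep your usual method. If both are poor, check methylation and oxygen exposure. If you can't compare, use this protocol when yield matters.

The gain isn't established for other strains, other replicons or libraries. Choose by what you need:

- For non-replicating knockout vectors with homology arms of about 1 kb, this protocol is workable, but plan for only ten to twenty colonies.
- For high yield, start with the full protocol.
- For a few clones of a replicating plasmid, keep the classic method if it already supplies them.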